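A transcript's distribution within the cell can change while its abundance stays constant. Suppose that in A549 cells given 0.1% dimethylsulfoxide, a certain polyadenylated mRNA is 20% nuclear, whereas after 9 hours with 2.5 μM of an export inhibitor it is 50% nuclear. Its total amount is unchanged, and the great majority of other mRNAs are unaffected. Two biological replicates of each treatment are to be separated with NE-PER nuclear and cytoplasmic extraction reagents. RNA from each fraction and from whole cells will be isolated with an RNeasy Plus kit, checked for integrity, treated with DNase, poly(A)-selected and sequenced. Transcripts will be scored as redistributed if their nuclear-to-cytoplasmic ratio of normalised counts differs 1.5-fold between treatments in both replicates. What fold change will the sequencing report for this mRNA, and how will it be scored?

We can start with the ideal arithmetic. The nuclear-to-cytoplasmic ratio moves from 20/80, or 0.25, to 50/50, or 1, which is fourfold. Normalising each library separately rescales those ratios, but because most mRNAs are unaffected, the scaling is nearly the same in both treatments and cancels.

NE-PER was designed to recover proteins from cultured mammalian cells and tissues, relying on opening the plasma membrane while nuclei stay intact. A549 cells suit that well, but we should ask whether nuclear RNA could leak out. Suppose fully half escaped into the cytoplasmic fraction in both treatments. The apparent nuclear shares would be 10% and 25%, giving ratios of 0.11 and 0.33, still a threefold change. Even extreme uniform leakage only pushes the change towards 2.5-fold. Losing the call would require strongly preferential leakage of the retained RNA, which we have no reason to expect. Contamination in the other direction is also tolerable: if a tenth of the cytoplasm stayed with the nuclei, we would see about 3.1-fold.

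A protein kit also makes no promise of recovering intact RNA, and some nuclear RNA may remain in the insoluble pellet. However, a similar proportional loss in both treatments cancels, and degradation serious enough to spoil poly(A) selection should show in the integrity check. Our transcript is polyadenylated, so the selection should capture it from either compartment.

We should expect the sequencing to report about a fourfold increase in the nuclear-to-cytoplasmic ratio, a log2 change near 2, perhaps compressed towards threefold by imperfect separation. That comes from roughly 2.5 times the normalised nuclear counts and 0.625 times the cytoplasmic counts, with whole-cell counts unchanged. Given adequate read depth, it should comfortably clear 1.5-fold in both replicates and be scored as redistributed towards the nucleus.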